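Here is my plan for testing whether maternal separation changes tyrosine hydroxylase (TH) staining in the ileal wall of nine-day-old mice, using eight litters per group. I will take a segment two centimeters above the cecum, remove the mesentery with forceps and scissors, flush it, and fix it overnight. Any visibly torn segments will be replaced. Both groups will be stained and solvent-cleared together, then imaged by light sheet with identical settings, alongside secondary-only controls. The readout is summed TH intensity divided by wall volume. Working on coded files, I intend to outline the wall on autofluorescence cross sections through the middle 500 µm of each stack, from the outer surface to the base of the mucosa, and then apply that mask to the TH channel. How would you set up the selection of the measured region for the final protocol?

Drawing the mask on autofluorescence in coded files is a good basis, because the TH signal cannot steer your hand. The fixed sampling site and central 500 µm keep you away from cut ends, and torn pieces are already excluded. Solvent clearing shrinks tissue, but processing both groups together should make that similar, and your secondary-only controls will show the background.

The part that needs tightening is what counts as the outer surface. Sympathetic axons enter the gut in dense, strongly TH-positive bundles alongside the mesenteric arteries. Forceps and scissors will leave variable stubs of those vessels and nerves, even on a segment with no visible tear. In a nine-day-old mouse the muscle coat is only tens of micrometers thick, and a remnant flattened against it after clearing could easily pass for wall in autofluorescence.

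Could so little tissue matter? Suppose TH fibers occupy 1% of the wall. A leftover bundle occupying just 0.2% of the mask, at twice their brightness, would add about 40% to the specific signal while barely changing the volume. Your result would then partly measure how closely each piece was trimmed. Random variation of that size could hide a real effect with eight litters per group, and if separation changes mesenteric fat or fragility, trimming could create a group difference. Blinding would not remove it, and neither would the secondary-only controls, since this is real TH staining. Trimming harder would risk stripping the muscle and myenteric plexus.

With a coat that thin, could ordinary removal of the mesentery already have stripped some? A peeled patch would leave submucosa as a plausible outer surface, with no hole to notice, and you would measure wall that had lost a richly innervated layer. Limited experimental evidence from cleared gut suggests that such loss can be invisible by eye and barely apparent in single images. I cannot say how large either error would be in your samples, so the selection should deal with both.

On the coded files, reconstruct each whole segment as 3D surfaces from autofluorescence and TH, and rotate it to find steps where the muscle ends. Keep only wall with its outer muscle and both the myenteric and submucosal plexuses, rejecting segments that have none. Cut out incoming bundles by following their course from outside the wall, exclude mucosa and lumen, and divide summed TH intensity by the remaining volume.

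Because TH will now be visible, make every exclusion on anatomy, leaving dim but intact wall in the mask. After decoding, compare the excluded fraction between groups, in case separation has changed how the tissue survives dissection.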